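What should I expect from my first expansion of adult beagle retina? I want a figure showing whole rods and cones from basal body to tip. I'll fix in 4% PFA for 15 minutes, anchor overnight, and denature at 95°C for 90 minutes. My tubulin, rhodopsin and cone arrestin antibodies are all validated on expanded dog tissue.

People usually worry about antibody cross-reactivity, but your validation covers that.

You are, though, asking one short treatment to secure both a tough core and a stack of thin membranes. Whatever is inadequately secured can tear or bloat during enlargement, even when its neighbour comes through intact.

Expect a convincing tubulin channel, with normal cilia, and severely damaged, unevenly swollen outer segments in the other two. The membrane stacks probably get too little stabilization in 15 minutes. You won't have your whole-cell figure.

Instead, remove the cornea, lens and vitreous, and give the eyecup 3 hours in 4% PFA, then 24 hours in 2%. Cut punches afterwards and leave your denaturation unchanged. Although that is about a hundred times longer than the mouse schedule, dog retina still expands roughly fourfold and centrin and CEP290 stay in place, while rod and cone outer segments are better preserved. Check their outlines against an unexpanded section before choosing your image.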